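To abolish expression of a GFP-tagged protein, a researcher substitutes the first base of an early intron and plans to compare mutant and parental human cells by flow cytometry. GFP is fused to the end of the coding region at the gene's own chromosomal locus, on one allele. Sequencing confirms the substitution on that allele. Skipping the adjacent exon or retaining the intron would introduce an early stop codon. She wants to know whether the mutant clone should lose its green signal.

**1. When does a single donor substitution leave many cells fluorescent?**

This happens in transfected, overexpressed intron-split reporters whose last exon base and intron positions three to six match consensus. Those flanks probably support U1 pairing, and the many plasmid copies let imperfect splicing produce enough protein to pass the gate. Such constructs need both donor bases changed, or one base and a flank, to go dark.

**2. Does her experiment meet those conditions?**

It does not. Her GFP is expressed from one copy of an endogenous gene, so there is no plasmid excess to make up for poor splicing. The ordinary expectation for natural genes applies, which is that changing the first intron base severely disrupts normal splicing. She has no reason to add a second mutation beforehand.

**3. What should she predict and do?**

She should predict a large loss of fluorescence and proceed with this clone. She should run mutant, tagged parental and untagged cells at the same settings, comparing intensity and percent positive. Routine RT-PCR will show whether the transcript skips the exon, retains the intron or uses a cryptic donor.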